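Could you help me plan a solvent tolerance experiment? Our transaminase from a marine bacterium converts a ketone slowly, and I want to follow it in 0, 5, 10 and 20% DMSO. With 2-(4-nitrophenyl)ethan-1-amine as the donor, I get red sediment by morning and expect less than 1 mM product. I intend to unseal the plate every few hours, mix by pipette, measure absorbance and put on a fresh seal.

Mixing would give you an opaque suspension that measures product only roughly. Let the seal collect the solid instead.

Close the wells with optically clear adhesive film, take a starting reading, and shake the plate bottom up so the reactions wet the adhesive. A transparent red deposit will grow there. Whenever you need a measurement, right the plate, read 440 nm through that deposit, and flip it back. Drop the fresh seals from your plan, since each swap would remove everything already collected. Check first for leaks and linear pyruvate standards at each DMSO level.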